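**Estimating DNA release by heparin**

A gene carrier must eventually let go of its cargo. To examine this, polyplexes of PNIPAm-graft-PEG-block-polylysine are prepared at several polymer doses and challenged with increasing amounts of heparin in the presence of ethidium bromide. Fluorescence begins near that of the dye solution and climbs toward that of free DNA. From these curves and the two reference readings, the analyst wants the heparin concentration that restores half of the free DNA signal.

The halfway concentration depends on where zero is placed. These copolymers can themselves reduce ethidium emission by approximately 25%, so a curve starting at the dye reading may already include considerable signal from DNA. Subtracting dye alone then understates accessibility and can shift the 50% crossing to a higher heparin concentration. If dye alone gives a third of the free DNA reading, such quenching puts the starting value about 12 percentage points too low.

Prepare a DNA-free counterpart for every combination of polymer and heparin, matching dye, buffer, timing and temperature. Read it (P) on the same plate as the sample (S), dye solution (B) and free DNA with dye (D). Determine quenching as 1 − P/B, since the approximate figure above is too weakly established to substitute for measurement. Then plot 100 × (S − P)/(D − B) against heparin and interpolate at 50%.

The resulting value describes dye accessibility and remains approximate, because binding to DNA may alter how the polymer quenches. Verify actual release on a gel.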